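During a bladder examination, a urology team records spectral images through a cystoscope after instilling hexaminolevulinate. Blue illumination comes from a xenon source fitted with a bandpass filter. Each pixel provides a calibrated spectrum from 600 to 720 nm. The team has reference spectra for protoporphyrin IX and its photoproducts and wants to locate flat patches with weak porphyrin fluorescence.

The blue light starts out white, and filters leak.

**1. Why might a falling autofluorescence baseline fail?** Reflected leakage can grow toward the red and dominate some pixels, distorting fitted amplitudes and inflating residuals.

**2. What should the team fit?** They should use nonnegative reference spectra plus b₀ + b₁(λ − 660)/60, with intercept and slope free in sign, then confirm on blanks that a line suffices for this cystoscope.

**3. Which pixels count as detections?** Those whose protoporphyrin amplitude exceeds its own 99.99% confidence half-width count. A universal threshold ignores how sensitivity varies with blood.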